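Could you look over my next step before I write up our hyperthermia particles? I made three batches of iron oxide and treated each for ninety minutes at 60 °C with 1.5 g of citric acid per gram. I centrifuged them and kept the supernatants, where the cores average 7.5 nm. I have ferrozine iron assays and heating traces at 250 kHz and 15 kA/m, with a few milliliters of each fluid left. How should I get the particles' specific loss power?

Use some of that leftover fluid to measure how much magnetic oxide it contains. Your treatment can etch cores into iron complexes and ultrasmall pieces that stay in the supernatant. They show up in a total iron assay but hardly warm the sample, so your specific loss power (SLP) could come out about twofold too low. Here is what I would do for all three batches, since they may have etched differently.

First, pipette a known volume into a magnetometer holder, seal it and freeze it at 250 K. Collect moment against field out to about 5 T, and run a matching water blank.

Second, subtract the blank and fit a line to the straight, high-field part of the curve. Its value at zero field is the spontaneous moment, m₀. Avoid using the maximum moment, which contains a contribution from the etched iron.

Third, convert to concentration with c = m₀/(σ × aliquot volume). With moment in A·m² and volume in m³, c is in kg/m³, numerically the same as mg/mL. A specific magnetization σ of about 50 A·m²/kg fits your core size. Bulk values of 76–92 would overstate your SLP, and a value from coated powder needs correcting for the coating's weight.

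Fourth, multiply each sample's heat capacity by its rate of temperature rise, accounting for background heating and losses. That gives P, and SLP = P/(c × heated volume), with the denominator in grams. Divide by 0.70 if you want watts per gram of magnetic iron.

Fifth, bring in the ferrozine numbers as a check, using F = 0.70c/(total iron concentration). Your particles dispersed without citrate should give nearly one. If they don't, reexamine σ and both calibrations. Wherever F is low, look for a positive high-field slope and a low-temperature upturn in field-cooled magnetization. These won't cleanly tell dissolved iron from tiny particles.

Finally, publish σ, F, amplitude and frequency with each SLP, and carry the uncertainty in σ into your error bars. If you can't get magnetometer time, label your values as per total iron and present them as lower bounds on heating per gram of magnetic iron.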